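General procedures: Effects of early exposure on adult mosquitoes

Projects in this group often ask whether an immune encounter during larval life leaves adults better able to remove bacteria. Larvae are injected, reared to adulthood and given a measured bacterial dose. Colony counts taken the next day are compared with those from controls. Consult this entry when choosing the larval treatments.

1. Choose live, antibiotic-sensitive laboratory E. coli. Killing the cells prevents carryover but can erase protection, which seemingly depends on stimulation continuing through metamorphosis.
2. Give another group undegradable microspheres, because they persist without infecting. Either treatment may cut adult loads by more than half.
3. Keep heat-killed, sterile-injection and untreated groups. Support for persistence is thin, and these comparisons test it in your colony.
4. Challenge with a resistant strain and plate selectively, so that carryover cannot inflate counts.
5. Culture unchallenged adults on plain agar to learn whether the larval bacteria remained.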